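Few fluorescent spots need not mean few DNA breaks. When an enzyme labels broken ends from a mixture of natural and dye-bearing nucleotides, the natural ones probably win, leaving some ends invisible. More generally, a signal can go missing because a rival has taken the machinery that produces it.

The following case concerns a transport screen.

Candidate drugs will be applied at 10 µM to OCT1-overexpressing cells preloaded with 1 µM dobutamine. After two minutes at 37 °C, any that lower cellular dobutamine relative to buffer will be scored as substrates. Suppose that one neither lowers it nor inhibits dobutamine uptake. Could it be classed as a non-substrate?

Candidate and reporter rely on one carrier, so either can crowd out the other. Like the natural nucleotide, a well-transported candidate may suppress the signal, here possibly by accumulating and hindering export. A real substrate would then be discarded.

The classification is therefore unsafe. Sumatriptan, an OCT1 substrate, roughly doubles dobutamine retention within two minutes, even well below its uptake Km. Failure to inhibit uptake does not exclude such behaviour. Keep treated-to-buffer ratios above one instead of scoring them as zero, and confirm every negative by measuring the candidate's own uptake in OCT1 and empty-vector cells. A substrate should accumulate more in the former.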